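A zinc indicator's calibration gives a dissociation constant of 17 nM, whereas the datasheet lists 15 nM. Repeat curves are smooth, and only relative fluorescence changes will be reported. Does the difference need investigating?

No, 17 nM and 15 nM are in good agreement. Small differences in pH, temperature, ionic strength or the binding constants used to calculate free zinc can easily shift an apparent dissociation constant by more than that. Your smooth repeat curves suggest the calibration is behaving, and the constant doesn't enter into a relative fluorescence change anyway.

Record your value with the buffer conditions and carry on. If you mention it in the methods, give the 17 nM you measured.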